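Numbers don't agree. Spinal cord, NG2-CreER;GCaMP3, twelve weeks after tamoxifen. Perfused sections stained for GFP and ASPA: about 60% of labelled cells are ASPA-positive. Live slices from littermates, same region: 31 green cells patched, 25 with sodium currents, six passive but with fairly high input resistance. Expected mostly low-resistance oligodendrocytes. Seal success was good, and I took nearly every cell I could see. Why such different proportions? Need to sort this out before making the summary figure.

Most likely you can't see most of the labelled oligodendrocytes in live slices. Anti-GFP detects GCaMP3 regardless of calcium and amplifies weak expression, whereas native fluorescence in this line appears to fade as cells mature. Taking every visible cell therefore selects for precursors and differentiating cells, even twelve weeks after tamoxifen. Dense myelin and oligodendrocyte loss near the cut surface could add to the bias.

This isn't chance, since you would expect about 19 oligodendrocytes out of 31. Your 25 cells with sodium currents are probably OPCs. The other six are probably premyelinating cells, or possibly pericytes if they sat on vessels. Neither passive currents nor CC1 staining establishes maturity, so check any fills for MBP-positive sheaths.

To check that fading explains it in spinal cord, image a live slice, fix it, stain for GFP, ASPA and PDGFRα, and find the same field using a dye-filled cell as a landmark. GFP/ASPA double-positive cells at patching depth that were invisible live would confirm a detection problem. If they are missing near the surface but present deeper, suspect slicing damage, and try longitudinal slices with NMDG recovery. To record mature cells, add a tdTomato reporter or patch under DIC, confirming sheaths with Alexa 594 (488 with tdTomato).

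For the figure, use histology for the composition of the labelled population. Show the recordings separately as cells visible by native fluorescence, with 25 of 31 displaying sodium currents, and label the six "passive, putatively premyelinating" unless fills settle their identity.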